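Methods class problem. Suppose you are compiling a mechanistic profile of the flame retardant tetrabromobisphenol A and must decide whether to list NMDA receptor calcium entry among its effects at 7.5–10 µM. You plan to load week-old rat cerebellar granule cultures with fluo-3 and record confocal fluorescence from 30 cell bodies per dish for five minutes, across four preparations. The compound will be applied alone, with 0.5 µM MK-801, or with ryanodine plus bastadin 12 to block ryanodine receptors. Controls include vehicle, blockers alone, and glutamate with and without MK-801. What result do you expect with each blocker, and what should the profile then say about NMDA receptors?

My first thought is that MK-801 will reduce the signal if NMDA receptors admit calcium, and leave it alone if they don't. That requires functional receptors, an effective blocker, and entry that registers in the cell body. Week-old granule cells have the receptors, and glutamate with and without MK-801 tests the block. Vehicle and blockers alone cover drift, while four preparations should reveal a large effect.

I am less sure that entry would register. Fluo-3 reports free calcium after buffering, uptake and extrusion, and I am sampling only somata. Many NMDA receptors sit on neurites, where a modest influx could be pumped out or captured by mitochondria before reaching my measurement. Meanwhile, as I recall, tetrabromobisphenol A releases calcium from ryanodine-sensitive stores at these concentrations. That release occurs within the soma and could dominate its fluorescence. MK-801 could therefore abolish real entry while barely changing the trace. My glutamate control would still look perfect, because it drives a large influx over the whole cell.

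Would the store blockers expose the hidden component? Only if it reaches the soma. Even complete suppression would leave entry in neurites possible, and the two routes could be coupled through calcium-induced calcium release.

So I expect a calcium rise that ryanodine plus bastadin 12 largely removes and MK-801 changes little, although that prediction leans on my recollection of the store effect. Since I could get this pattern with or without NMDA receptor entry, the imaging alone carries a real risk of a false exclusion. Radiolabeled calcium uptake would separate the cases, because it includes neurites and counts incoming calcium even after sequestration.

I would measure calcium-45 uptake in sister cultures at 7.5 and 10 µM, with and without MK-801, in the same buffer, and list NMDA receptor entry if the added uptake is blocked. Until then, a negative imaging result should read: “No NMDA receptor contribution to the somatic calcium rise was detected; entry through these receptors remains unresolved.”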